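A microbiologist would naturally assume that gentle flow leaves bacteria undisturbed. Yet it can detach the membrane bulges that form on antibiotic-treated cells. Freed bulges stop growing and persist, which probably helps explain why bulges burst later under flow. An additive in the stream may get credit for the delay.

An enzyme chemist may likewise trust proteins that stay on mineral particles through ordinary washes. After brief, cold treatment with dilute crosslinker, however, a releasing solution still strips much of the enzyme away. Unless someone tests the liquid, the loss looks like inactivation.

Each measurement presumes an attachment that the procedure itself can undo. Keep this in mind when booking our deposition chamber for a project like the following.

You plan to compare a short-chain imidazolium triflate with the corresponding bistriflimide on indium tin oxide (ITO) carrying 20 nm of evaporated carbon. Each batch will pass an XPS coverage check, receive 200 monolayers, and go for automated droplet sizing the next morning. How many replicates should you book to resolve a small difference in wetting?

Here the presumed attachment is between carbon and ITO, and the deposited liquid is what challenges it. Droplets on uncovered oxide will be sized along with the rest, probably making carbon seem less wettable than it is. A difference between the salts could partly reflect how much coating each removes. Replicates would share that error.

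Please book a pilot first. These liquids displace this coating by about 200 monolayers, and the triflate does so by 100, so your XPS pass won't describe the finished samples. Run each salt at 25, 50, 100, 150 and 200 monolayers, with separate bare ITO controls. Ask us for SEM at 20,000–100,000× between the droplets, looking for ITO grains and pulled-back carbon. Choose a common dose below the onset of damage for both salts, estimate the scatter there, and use that to set your replicate number.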